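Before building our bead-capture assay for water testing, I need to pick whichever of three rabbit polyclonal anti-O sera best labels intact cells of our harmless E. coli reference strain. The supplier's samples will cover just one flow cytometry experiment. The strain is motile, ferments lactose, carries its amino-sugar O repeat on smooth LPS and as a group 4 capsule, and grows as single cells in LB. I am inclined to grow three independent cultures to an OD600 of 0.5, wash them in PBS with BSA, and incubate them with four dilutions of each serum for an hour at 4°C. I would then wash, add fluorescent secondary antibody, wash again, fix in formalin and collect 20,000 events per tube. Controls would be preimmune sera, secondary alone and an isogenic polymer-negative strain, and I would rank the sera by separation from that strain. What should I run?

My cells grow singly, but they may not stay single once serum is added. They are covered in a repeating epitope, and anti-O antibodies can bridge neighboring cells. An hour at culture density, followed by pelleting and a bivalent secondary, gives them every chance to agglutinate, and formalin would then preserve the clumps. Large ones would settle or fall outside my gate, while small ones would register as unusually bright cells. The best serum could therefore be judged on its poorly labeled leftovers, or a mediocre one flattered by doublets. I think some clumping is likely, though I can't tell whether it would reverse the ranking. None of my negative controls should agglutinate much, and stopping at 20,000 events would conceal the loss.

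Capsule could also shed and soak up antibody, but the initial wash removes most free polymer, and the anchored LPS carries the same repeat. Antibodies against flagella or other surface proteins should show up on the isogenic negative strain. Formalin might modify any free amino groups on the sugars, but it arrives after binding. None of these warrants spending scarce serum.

Does anything here require a different method, when I have only one run in which to get it right? The target should survive ordinary washing, because smooth LPS holds the O repeat in the outer membrane whatever happens to the capsule. I only need to know which serum labels intact cells best, so I do not have to distinguish the two forms, and unfixed cells resemble what my beads will meet. Clumping remains possible, but I can reduce it and see it without changing the washes or using more serum.

I will run the planned live staining with three cultures, four dilutions and all the controls, fixing at the end. I will keep the suspension dilute, at a few million cells per mL, and look at a drop from each stained tube under the microscope so that an obviously agglutinated sample does not decide the ranking. The serum that most consistently separates my strain from the polymer-negative one goes onto the beads.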